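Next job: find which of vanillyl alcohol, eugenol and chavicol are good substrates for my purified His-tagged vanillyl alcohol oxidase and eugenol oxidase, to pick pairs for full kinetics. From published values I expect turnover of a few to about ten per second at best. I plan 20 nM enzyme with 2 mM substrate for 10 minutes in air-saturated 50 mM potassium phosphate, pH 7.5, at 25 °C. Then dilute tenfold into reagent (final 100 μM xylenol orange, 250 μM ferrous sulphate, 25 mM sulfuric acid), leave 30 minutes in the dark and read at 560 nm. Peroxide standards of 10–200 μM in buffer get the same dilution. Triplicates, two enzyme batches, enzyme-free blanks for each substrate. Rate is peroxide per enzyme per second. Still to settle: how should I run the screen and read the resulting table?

Let's start with the scale. With 20 nM enzyme for 600 seconds, each turnover per second gives 12 μM peroxide. Rates of three to ten per second give 36–120 μM, comfortably within our standards.

The colour method was built for peroxides in simple aqueous solution. It relies on peroxide being the main oxidant of ferrous iron, and on nothing else reducing or capturing the ferric product. Do our samples qualify? We carry about 200 μM phenol into the reagent, and phenols can intercept radicals and alter the colour yield. But these are monophenols, without the catechol group that readily binds and reduces iron, and the acid suppresses both reactions. Phosphate is matched in the standards, and the acid should stop the enzyme. We might expect a bias of roughly tens of percent, whereas mistaking a good substrate for a poor one would take severalfold. Blanks won't reveal altered yield, but a peroxide spike will.

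We also assume the endpoint represents a steady rate. At the top end we use 6% of the substrate and about half of the roughly 250 μM oxygen. Falling oxygen or product inhibition could flatten differences among the fastest pairs, but they would still read as clearly active.

So we run the screen as planned, with accurately timed quenches and a 50 μM peroxide spike into each substrate blank and a finished reaction to check recovery. We subtract the matching blank and divide micromolar peroxide by 12, with no extra dilution factor because the standards were diluted too. Anything under 10 μM is reported as below about 0.8 per second, and anything well over 120 μM is repeated for a shorter time. We read the table as approximate rates at 2 mM substrate in air, treat gaps under roughly twofold as unranked, and take pairs giving a few per second or more on to full kinetics.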